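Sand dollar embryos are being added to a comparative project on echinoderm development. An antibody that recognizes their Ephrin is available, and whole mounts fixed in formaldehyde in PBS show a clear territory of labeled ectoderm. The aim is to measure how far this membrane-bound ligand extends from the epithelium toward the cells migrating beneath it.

Start from what produces the image. An antibody reports ligand that remains after fixation, and a membrane-bound ligand stays in place only if its membrane does. The measured reach is therefore the reach of the surviving membrane.

In sea urchins, most Ephrin signal occupies cytonemes, actin-containing basal threads 0.1–0.2 µm wide and up to 15 µm long. Cell bodies survive routine formaldehyde or methanol, but these threads do not. It follows that the right territory can stain even when the reach is badly underestimated.

The fixative must therefore support the threads during crosslinking. PEM buffer preserves them, probably by removing calcium and stabilizing the cytoskeleton. Begin with fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Because seawater calcium consumes EGTA, drain the embryos well and add at least 20 volumes. Fix for 20 minutes, wash gently, stain and image at least 15 µm beneath the epithelium.

These concentrations are conventional, and the evidence concerns one ligand in one urchin species. For sand dollars, first compare fixatives on phalloidin-stained spares, looking for long basal projections.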